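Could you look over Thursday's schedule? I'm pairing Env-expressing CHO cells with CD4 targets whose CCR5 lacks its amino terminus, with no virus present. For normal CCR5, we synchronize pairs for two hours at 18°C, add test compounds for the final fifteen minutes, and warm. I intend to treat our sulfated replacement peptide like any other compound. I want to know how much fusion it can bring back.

Move the peptide to the very beginning. Although it binds quickly, the shortened coreceptor then appears to need hours to engage, and that clock starts only once peptide is bound. Your schedule could make rescue look several times too small.

Also raise the holding temperature, since 18°C suits only the normal receptor. Find the warmest setting at which shortened CCR5 plus peptide gives no fusion, probably around 27°C. Combine the cells with 200 μM peptide, keep them there for two hours, then give them two hours at 37°C without washing. Hold the normal reference at its own arrest temperature.

For each condition, divide fused cells by fused cells plus unfused targets touching effectors. Subtract the peptide-free fraction from the peptide fraction, divide by the normal CCR5 fraction, and multiply by 100. This estimates capacity under favorable conditions.

Saturating gp41 inhibitor added just before warming should prevent dye mixing. Support for these settings is limited, so run late addition and direct coculture alongside, match coreceptor density, and lengthen the hold until rescue levels off.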